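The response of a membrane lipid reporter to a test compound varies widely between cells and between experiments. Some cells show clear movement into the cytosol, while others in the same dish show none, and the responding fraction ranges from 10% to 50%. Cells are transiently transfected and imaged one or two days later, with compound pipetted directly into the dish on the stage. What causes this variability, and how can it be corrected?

The likeliest cause is variable reporter expression, compounded by uneven compound delivery.

1. Transient expression varies enormously. Bright cells buffer the lipid and carry excess cytosolic reporter that masks movement. Use less DNA, image at a fixed 18 to 24 hours, and analyze a preset range of dim cells. A stable line sorted for low expression is the lasting fix.

2. Pipetting creates local concentration spikes, especially from DMSO stocks, which sink. Add an equal volume of prewarmed medium containing twice the final concentration, or perfuse.

3. The dose may be near threshold, where small differences decide which cells respond. Run a dose series and time course using fresh aliquots.

4. Cell state drifts between experiments. Standardize confluence, passage, temperature and serum, which can also bind compound.

To tell these apart, plot each cell's response against its starting brightness and position in your existing movies. Dependence on brightness implicates expression, while clustering near the addition site implicates mixing.

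Next time, measure the change in cytosolic intensity relative to baseline instead of counting responders, and include a vehicle addition. Finish each dish with a positive control, such as 5 µM ionomycin in calcium-containing medium for a PIP2 reporter. If that works uniformly while your well-mixed compound does not, look at differences in uptake, efflux or target abundance.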